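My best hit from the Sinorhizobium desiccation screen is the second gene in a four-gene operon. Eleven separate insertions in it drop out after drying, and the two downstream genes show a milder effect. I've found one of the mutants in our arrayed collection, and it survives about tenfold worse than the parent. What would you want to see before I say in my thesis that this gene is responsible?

I'd want to see complementation. Eleven insertions make the locus convincing, but all could be polar on the downstream genes. Their milder phenotypes favour gene two, although losing both together could explain the larger effect.

First confirm your mutant's insertion by junction PCR and sequencing. Then supply gene two alone, with its ribosome binding site and the operon's promoter, on a stable low-copy vector or integrated at a neutral site. Compare the complemented mutant with the parent and mutant carrying empty vector. Use at least three independent cultures, counting CFU before and after drying. Match growth phase and dry them side by side, since physiological state and humidity strongly affect survival.

Rescue to near the parental level justifies saying the gene is required for normal desiccation tolerance. If rescue is partial or absent, compare constructs carrying genes three and four with genes two through four. Rescue by the former indicates polarity, while rescue only by the latter implicates both gene two and downstream expression. If neither works, check expression and move the insertion into a clean background to exclude a second mutation.

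A complemented in-frame deletion is the strongest version if time allows. Without complementation, write that insertions in this operon reduce survival, with gene two the leading candidate.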